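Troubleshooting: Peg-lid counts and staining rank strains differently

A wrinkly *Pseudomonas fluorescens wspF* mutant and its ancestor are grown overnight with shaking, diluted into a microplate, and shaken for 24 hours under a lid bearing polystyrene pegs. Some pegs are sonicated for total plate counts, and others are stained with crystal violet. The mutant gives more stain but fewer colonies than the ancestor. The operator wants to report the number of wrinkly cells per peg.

Reporting the mutant's total as a wrinkly count would include any cells that have lost the phenotype. One overnight culture and a day of attachment can suffice for smooth variants to become common, probably through suppressor mutations that cut matrix costs. Growth on a peg does not guarantee their removal. If a third of colonies are smooth, the total overstates the wrinkly count by half. That is a reasonable planning figure, but support is slight and does not come from pegs, so determine your own as follows.

1. Restart from at least three separate wrinkly colonies, with no additional broth transfers.
2. Disperse each overnight culture, because drawing only from the liquid between clumps may favor smooth cells. Try sonicating for 10 seconds at 30% amplitude, and adjust after checking aggregates and survival.
3. Plate every inoculum. Without this sample, you cannot tell whether smooth cells accumulated before or during peg growth.
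4. Dilute 1:100 into the wells, fit the lid, and shake at 28°C for 24 hours.
5. Rinse the pegs, recover cells into a known volume, and plate well-dispersed dilutions. Surviving wrinkly clumps make the smooth proportion look too large.
6. Count smooth and wrinkly colonies separately on both sets of plates, with equally old ancestral colonies for reference. This is the essential correction.
7. Convert each harvest count to colony-forming units per peg using colonies × dilution factor × recovery volume / plated volume. Record total and wrinkly values, plus smooth / (smooth + wrinkly) before and after attachment.
8. Restreak smooth colonies to test heritability. If their origin matters, sequence *wspF*. Suppressors keep the original mutation, whereas ancestral contaminants and true revertants lack it.

Staining and viable counts can legitimately disagree because dye also binds matrix. Attribute the stain to the whole attached population, and do not treat the wrinkly count as the performance of a pure culture, since the types may compete or attach together.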